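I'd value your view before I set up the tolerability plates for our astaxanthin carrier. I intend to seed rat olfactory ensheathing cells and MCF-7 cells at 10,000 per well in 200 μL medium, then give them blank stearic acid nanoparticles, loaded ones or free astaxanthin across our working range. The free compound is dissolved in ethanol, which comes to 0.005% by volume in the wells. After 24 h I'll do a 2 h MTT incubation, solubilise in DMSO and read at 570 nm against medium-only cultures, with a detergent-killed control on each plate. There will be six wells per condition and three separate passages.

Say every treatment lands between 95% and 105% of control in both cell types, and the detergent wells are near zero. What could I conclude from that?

You could conclude that the blank carrier, the loaded carrier and free astaxanthin cause no detectable loss of viability, as measured by MTT, in either cell type over 24 hours across your working range.

The detergent wells near zero tell you that the assay would register dead cells, so a flat response means something. Six wells across three separate passages should also be enough to reveal a substantial drop, with the passages counted as your independent replicates. Having the blank and loaded particles both at control level says that the carrier is tolerated and that adding the cargo doesn't change this.

I did pause over the ethanol, since the free compound brings it along and your medium-only controls lack it. Could it be moving the signal? At 0.005%, that is 10 nL per well, or a little under 1 mM. Effects on cultured cells over a day generally need something like 0.5 to 1%, roughly a hundred times more or above. And to mislead you here, it would have to cancel an opposite effect of astaxanthin almost exactly at every dose, in both cell types. That isn't credible, so the medium-only comparison is adequate.

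I'd run the plates as planned. If they come out as you describe, report that all three treatments were well tolerated for 24 hours at the concentrations tested, with MTT reduction within 5% of untreated cultures.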